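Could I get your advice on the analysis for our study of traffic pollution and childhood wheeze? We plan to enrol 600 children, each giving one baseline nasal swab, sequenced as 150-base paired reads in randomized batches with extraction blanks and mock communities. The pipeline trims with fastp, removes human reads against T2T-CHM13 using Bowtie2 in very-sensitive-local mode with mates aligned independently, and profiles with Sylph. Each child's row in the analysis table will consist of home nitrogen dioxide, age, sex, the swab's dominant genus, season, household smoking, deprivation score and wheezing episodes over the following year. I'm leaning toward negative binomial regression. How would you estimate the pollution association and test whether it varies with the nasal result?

Negative binomial regression suits these data, since wheezing episodes are likely to be concentrated in a minority of children. It also accommodates many zeros, so there is no reason to begin with zero inflation.

The sequencing choices seem unlikely to distort your table. Sensitive local alignment can discard some microbial reads along with human ones, but it would need to remove a large, selective share to displace a clearly dominant genus. Sylph may miss scarce organisms in host-rich swabs, which again matters little for the most abundant one, although near ties could flip. Extraction reagents contribute DNA of their own, but your blanks should reveal that, while the mock communities expose lysis bias and randomization keeps batches from tracking pollution.

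Interpretation needs more care. Pollution may itself influence the dominant genus, so adjusting for genus could remove part of the association you want. Nitrogen dioxide also stands in for other traffic pollutants, so its coefficient will not isolate that gas. With 600 children divided among several genera, I would expect reasonable power only for fairly large interactions, and a null test would not establish that the groups respond alike.

Keep the pipeline and go ahead with your model. Regress episodes on continuous nitrogen dioxide, age, sex, season, smoking and deprivation, using log follow-up time as an offset if it varies, and report the rate ratio per 10 µg/m³ with its confidence interval. Then add dominant genus, with rare genera pooled before you see outcomes, and compare models with and without its interaction with nitrogen dioxide in a single likelihood ratio test on the same children. Present each group's pollution rate ratio and interval, whichever way that test falls.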